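An electrophysiologist would naturally assume that a peptide which leaves resting neurons unchanged is inactive. Yet one that detaches the sodium channel Nav1.8 from its anchor reduces conductance after the cells are sensitized. Sensitization probably sends additional channels to the membrane, where anchoring protects them from removal.

A cell biologist might equally discard an extract that fails to switch on pigment genes in cultured melanoma cells. Those cells lack a hormone normally supplied by neighbours in skin. Restore a dose too small to act alone, and an extract that amplifies it can show its effect.

In both, "no difference" holds only while an input is missing.

**Exercise**

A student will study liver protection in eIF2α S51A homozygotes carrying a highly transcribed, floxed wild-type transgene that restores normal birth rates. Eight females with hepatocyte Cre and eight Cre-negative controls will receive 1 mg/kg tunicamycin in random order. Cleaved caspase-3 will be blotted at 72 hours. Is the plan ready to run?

**Solution**

The controls show "no difference" from normal mice, but only without the input that taxes the pathway. Normal birth is the counterpart of the quiet neuron or hormone-free dish, and tunicamycin supplies what was missing. Their tolerance may therefore be overestimated, putting both the comparison and the samples at risk.

How badly they fare cannot be deduced from the analogy. At this dose, rescued homozygotes can die within about two and a half days, so probably neither group would reach collection. The likely cause is scarce wild-type protein, with ninefold total mRNA producing merely 1.4-fold protein.

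Reclassify them as possible partial loss-of-function mutants, and use Cre-negative heterozygous carrier littermates as controls. Include Cre-positive heterozygotes in a closely monitored four-genotype pilot with humane endpoints, and move collection to 24 hours or earlier.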